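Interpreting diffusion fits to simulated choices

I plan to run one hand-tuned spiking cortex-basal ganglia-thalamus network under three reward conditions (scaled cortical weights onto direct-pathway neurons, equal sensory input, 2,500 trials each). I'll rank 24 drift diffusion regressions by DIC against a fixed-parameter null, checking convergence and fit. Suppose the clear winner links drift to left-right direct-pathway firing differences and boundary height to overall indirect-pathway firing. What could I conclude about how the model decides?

Within a trial, a simulated direct-pathway neuron receives the same sensory drive on either side, scaled by its reward-dependent weight. Stronger firing releases that side's thalamus sooner, while indirect-pathway activity opposes release. The weights remain fixed within each condition, so the neurons stay in the intended state throughout measurement.

The mapping might depend on the hand-tuned connection strengths. That would matter greatly for a claim about all such circuits, but the question concerns this network, whose weights are part of its definition. It therefore limits generalisation without undermining the result.

A second concern is that both firing measures change with reward condition, so one could stand in for another cause. This would matter most if rival regressions fitted almost equally well. A clear winner with good convergence and fit reduces that concern, although it cannot establish causation, particularly for indirect-pathway firing, which was not separately manipulated.

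The supported conclusion is that, among the mappings tested, this network is best described as accumulating evidence at a rate that tracks competition between its direct pathways, towards a threshold that tracks overall indirect-pathway activity. Perturbing each pathway separately would test causal control, and varying the weights would test how widely the description holds.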